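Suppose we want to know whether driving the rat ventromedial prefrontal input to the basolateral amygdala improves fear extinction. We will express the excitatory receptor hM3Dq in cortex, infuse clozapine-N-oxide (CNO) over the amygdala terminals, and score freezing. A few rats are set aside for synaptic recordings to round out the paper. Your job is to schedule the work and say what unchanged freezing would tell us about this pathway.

Move the recordings to the front, and find out which way CNO shifts transmission. In slices of this projection, CNO at hM3Dq terminals can cut evoked currents by about a third. Labs differ in what they find, so you need the answer for your own preparation. Otherwise, you might dismiss a pathway that you never activated.

Co-express channelrhodopsin, and give control rats channelrhodopsin alone. In amygdala slices without the cortical cell bodies, record light-evoked currents for five stable minutes, add 10 μM CNO, and average the last five minutes. Alternate the groups, keeping the timing identical, and compute 100 × (CNO − baseline)/baseline. Only an increase restricted to the hM3Dq group counts as activation.

If currents shrink or hold steady, try optogenetic stimulation of the terminals, which needs its own validation and may recruit collaterals. Whichever tool you choose, confirm its direction in vivo. A CNO cohort also needs drug and vehicle groups, with and without receptor, and a locomotion measure.

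So book the extinction cohort only once your manipulation demonstrably strengthens transmission.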